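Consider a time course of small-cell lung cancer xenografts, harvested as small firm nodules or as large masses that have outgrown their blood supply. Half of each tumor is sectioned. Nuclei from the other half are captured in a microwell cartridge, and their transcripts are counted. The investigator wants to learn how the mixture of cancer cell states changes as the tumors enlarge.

Cell death within a tumor can raise the mitochondrial share of otherwise informative nuclear profiles. With M mitochondrial and N other UMIs, that share is M/(M + N). A 5% limit rejects a profile whenever M exceeds N/19, however informative N is. Large, dying tumors may thus lose most malignant nuclei. Since handling damage also raises M, the ratio cannot identify the cause. Therefore, allow M up to N, a provisional 50% ceiling, and cluster. Keep populations supported by lineage, copy number and cleaved caspase-3 in sections, then check conclusions without them.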